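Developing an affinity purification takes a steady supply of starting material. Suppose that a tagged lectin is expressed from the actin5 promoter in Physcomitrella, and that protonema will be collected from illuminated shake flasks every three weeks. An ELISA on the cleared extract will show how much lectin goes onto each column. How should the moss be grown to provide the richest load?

The ELISA reports what can be extracted and detected, and this depends heavily on the medium. In one actin5 Physcomitrella line, and possibly others, two to three weeks in the light with 1% glucose or sucrose leaves very little measurable product. Glucose does not even add detectable growth, so enriching the medium could impoverish the column load. Auxin, by contrast, raises that line's yield. For the lectin, use sugar-free Knop ME in the light, try 10 µM of the auxin NAA alongside untreated flasks, and collect tissue when product is highest.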